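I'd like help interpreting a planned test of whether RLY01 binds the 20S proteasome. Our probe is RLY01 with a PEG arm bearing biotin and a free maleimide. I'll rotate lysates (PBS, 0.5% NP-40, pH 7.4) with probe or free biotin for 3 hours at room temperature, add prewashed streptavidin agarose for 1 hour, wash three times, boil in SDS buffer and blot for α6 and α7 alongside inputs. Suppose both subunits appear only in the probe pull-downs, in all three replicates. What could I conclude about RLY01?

It helps to follow the probe from the moment it enters the lysate. At pH 7.4, its free maleimide reacts readily with accessible cysteine thiols, typically within minutes, and you are allowing three hours. Some probe will be consumed by residual glutathione and some will hydrolyse, but much can end up covalently attached to proteins, whether or not RLY01 recognises them. The proteasome is abundant and carries accessible cysteines, so it is a likely recipient.

Streptavidin then collects whatever has been biotinylated, and washing cannot remove covalently tagged proteins. The 20S particle should stay assembled in this mild buffer, so a tag on any subunit, or on an associated regulator, could bring down both α6 and α7. Boiling releases them, and the blot shows only those two subunits, leaving all the other captured proteins unseen.

Free biotin has no maleimide, so it controls for sticking to the beads but cannot reproduce this reaction. Ordinary adsorption to the PEG arm is a much smaller concern. Binding by RLY01 could certainly accelerate labelling of a nearby cysteine, but the maleimide alone is reactive enough to explain the entire result, in all three replicates.

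You could therefore conclude that the probe captures proteasome material, but not that RLY01 binds the 20S, or that it contacts α6 or α7. I would expect these bands even with an inactive compound in its place. Run a matched biotin-PEG-maleimide lacking RLY01, ideally also one carrying an inactive analogue, and test competition by preincubating with excess unmodified RLY01. A probe whose maleimide has been quenched with cysteine would test for reversible capture, although weak binding might not survive washing. Enrichment above the matched control that free RLY01 competes away would support specific binding, and repeating that with purified 20S would show that it is direct.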